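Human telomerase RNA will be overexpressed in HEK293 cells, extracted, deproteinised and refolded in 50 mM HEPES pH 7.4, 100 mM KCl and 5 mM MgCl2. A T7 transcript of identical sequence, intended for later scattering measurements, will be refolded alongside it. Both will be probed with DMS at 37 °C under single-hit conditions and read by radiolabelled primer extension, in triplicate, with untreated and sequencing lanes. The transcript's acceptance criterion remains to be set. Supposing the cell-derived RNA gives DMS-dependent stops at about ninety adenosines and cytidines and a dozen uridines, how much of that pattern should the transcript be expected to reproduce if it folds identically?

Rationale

The criterion depends on which stops report folding alone and which could report a chemical difference between the two RNAs. Bound proteins are not a plausible source of disagreement, since they are removed and both samples are refolded in the same buffer. The cellular cap and any ragged T7 ends affect the termini, where primer extension is least informative anyway. Natural pauses and nicks appear in the untreated lanes and are already excluded from a DMS-dependent set.

The adenosine and cytidine signals arise from methylation at N1 and N3 respectively, and reflect exposure of the pairing face. The same fold should therefore give the same pattern at these positions, within replicate scatter. The uridines are different. At pH 7.4, uridine N3 is almost entirely protonated and reacts only weakly with DMS, so a dozen distinct stops need an explanation. Misreading the one-nucleotide offset could produce some, but adjacent sequencing lanes make that an unlikely account of them all.

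What the cellular RNA retains through extraction and refolding is its covalent modification. Human telomerase RNA contains pseudouridines, which read as uridine in sequencing lanes and ordinarily cause no stop in untreated samples. Pseudouridine has an additional ring NH and different ionisation and alkylation behaviour, making it a plausible source of unusual DMS-dependent signals, though results on this link differ between laboratories. A T7 transcript made with ordinary UTP has none. This assignment is not proven, since methylation at pseudouridine N1 alone would not be expected to block extension strongly, and an unusual local environment can activate ordinary uridine. Nevertheless, absence of these bands could reflect base chemistry with no change in structure.

An identically folded transcript should thus reproduce essentially all ninety adenosine and cytidine stops, a little under nine tenths of the total, and may well lack the twelve uridine stops. Confidence is high for the former and moderate for the latter. Acceptance will rest on adenosine and cytidine reactivities agreeing within triplicate variation, with uridines left unscored.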